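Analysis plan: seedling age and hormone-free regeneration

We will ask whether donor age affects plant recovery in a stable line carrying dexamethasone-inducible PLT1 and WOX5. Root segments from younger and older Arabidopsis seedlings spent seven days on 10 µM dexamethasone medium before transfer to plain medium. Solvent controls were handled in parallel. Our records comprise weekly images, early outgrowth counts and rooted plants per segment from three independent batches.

Rejecting these cultures because the inducer was in the medium would waste valid data. Globular arrest under that treatment is a problem in stable tomato lines, where a dexamethasone-loaded alginate bead on the leaf allows embryos to mature. Our explants are Arabidopsis roots, which regenerate after a pulse of five to seven days through the medium.

We will therefore analyze the cultures as collected. We will calculate rooted plants per segment for each age, compare ages within batches, and report the mean difference with its uncertainty alongside the solvent controls.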